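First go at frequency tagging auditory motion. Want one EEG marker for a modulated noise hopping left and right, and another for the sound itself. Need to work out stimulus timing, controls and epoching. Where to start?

Start by choosing two rates whose harmonics don't collide. I'd use broadband noise at 65 dB SPL, fully modulated at 41 Hz, changing sides every 250 ms. The sound marker is then 41 Hz, and the hop marker is 4 Hz and its harmonics. Left/right asymmetries appear at 2 Hz and its odd harmonics. Hopping regularly at envelope minima would put a hop harmonic exactly on the sound marker and could bias its amplitude. If you need that timing, modulate near 80 Hz, where the harmonics should be weaker, and check the neighboring ones in your pilot.

Use insert earphones and interaural time differences of ±500 µs, applied to the carrier before modulating, with brief equal-power crossfades. Loudspeakers or HRTFs sound more realistic, but add level changes at each ear that also drive 4 Hz.

Your main control is stationary noise with identical crossfades, which should preserve 41 Hz and lose 4 Hz. Also play one ear's signal to both ears to expose monaural cues. Hopping shows sensitivity to location change, so claiming motion specifically needs ordered versus shuffled positions.

Try twenty 34-second trials per condition, interleaved, sampling at 1 kHz. Discard the first two seconds and cut two 16-second epochs, keeping whole cycles of every rate. Average in time, then FFT, comparing each target with ten bins on either side. Look frontocentrally first.

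Pilot on two or three people, recording an audio loopback, since clock drift can smear the peaks. If the hop response is weak, slow to two hops per second and move the modulation to 40.5 Hz.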